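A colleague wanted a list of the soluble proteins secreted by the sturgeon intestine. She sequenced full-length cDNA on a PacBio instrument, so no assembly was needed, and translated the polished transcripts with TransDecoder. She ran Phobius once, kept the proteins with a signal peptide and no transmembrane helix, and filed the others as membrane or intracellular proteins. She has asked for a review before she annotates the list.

The rejects need another look. Even on full-length transcripts, TransDecoder can begin upstream of the true start codon. The added residues push a signal peptide inward, where Phobius can call it a transmembrane helix.

She should take proteins with no signal peptide and a helix beginning within about 70 residues, an untested window. She should trim each to the closest methionine upstream of that helix and rerun Phobius. Those that gain a signal peptide and have no remaining helix join her list, flagged. Because trimmed membrane anchors can also pass, she should check where homologs begin.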